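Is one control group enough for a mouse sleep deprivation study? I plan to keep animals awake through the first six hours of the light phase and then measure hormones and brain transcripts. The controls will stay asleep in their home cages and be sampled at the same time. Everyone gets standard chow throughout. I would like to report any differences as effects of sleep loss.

Weigh each mouse at sampling time on two baseline days and after deprivation, and measure what it eats. Free chow doesn't guarantee energy balance: weight can slip about 5%, and intake may stay level or more than double. Either can shift your readouts. Experience is mixed across labs, so let your measurements decide.

Lighter mice need more than pair-fed controls. Include fasted sleepers with comparable weight loss, or prevent the loss with supplements, giving controls the same diet.

For bigger eaters, equalize intake or fast both groups, remembering that they may still be short of energy.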